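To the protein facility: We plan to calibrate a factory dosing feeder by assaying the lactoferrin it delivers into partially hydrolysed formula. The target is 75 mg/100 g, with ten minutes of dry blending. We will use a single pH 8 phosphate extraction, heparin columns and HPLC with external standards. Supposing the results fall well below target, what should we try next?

You would be judging a machine through a preparation that can itself lose material. Anything unextracted or uncaptured looks exactly like something never added. If your powder retains lactoferrin, or its calcium impedes heparin binding, you might turn up an accurate feeder. Labs get very different recoveries from this product type, and nobody has tested why.

Before touching the feeder, spike the powder and extract twice in warm phosphate, which may be enough. If recovery stays below 90%, compare spikes added before and after extraction to locate the loss, and move to pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Going by one lab's findings, screening these singly can hide their joint benefit, and staying at pH 8 recovers less. Allow two or three extractions at your dose, and adjust the feeder only if the shortfall persists with good spike recovery.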